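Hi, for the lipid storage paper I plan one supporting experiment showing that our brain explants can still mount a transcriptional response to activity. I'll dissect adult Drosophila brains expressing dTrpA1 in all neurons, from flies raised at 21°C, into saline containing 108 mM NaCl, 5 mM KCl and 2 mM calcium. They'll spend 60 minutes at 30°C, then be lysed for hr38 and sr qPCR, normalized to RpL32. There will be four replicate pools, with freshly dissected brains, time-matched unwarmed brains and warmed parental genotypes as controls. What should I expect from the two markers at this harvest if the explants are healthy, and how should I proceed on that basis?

We can follow the signal from the channel to the transcripts. dTrpA1 is largely closed at 21°C and opens in the mid to upper twenties, so rearing should leave it quiet and 30°C should drive it well. It depolarizes neurons directly, so losing sensory input at dissection is no obstacle. The stated sodium and potassium are ordinary for fly saline, and 2 mM calcium supports the influx that couples activity to transcription.

Next we ask whether 60 minutes could miss the response. Both hr38 and sr are activity-regulated genes, related to mammalian Nr4a and Egr respectively, and their transcripts accumulate over tens of minutes. With stimulation continuing until lysis, an hour is a sensible harvest for both. We do not need to catch either at its exact peak, and some adaptation in firing would not immediately erase the RNA already made. Driving all neurons also limits dilution by unstimulated tissue.

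Could something else raise the markers? Dissection and incubation might, but comparing fresh with time-matched unwarmed brains measures that. Warming might act through heat stress or endogenous thermosensors, but the warmed parental genotypes cover both. RpL32 is an abundant, stable transcript that is unlikely to shift much in an hour, and any general temperature effect on it would appear in those parents too. Four independent pools are reasonable for detecting a severalfold induction in a supporting experiment.

We should therefore expect both markers to be higher in warmed dTrpA1 brains than in the unwarmed and parental controls, though not necessarily by the same amount. That pattern would support the limited claim that the explants can still respond transcriptionally to activity. There is little risk that this design will make healthy explants look unresponsive or pass off warming as activation, so we should go ahead with the 60-minute harvest as planned.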